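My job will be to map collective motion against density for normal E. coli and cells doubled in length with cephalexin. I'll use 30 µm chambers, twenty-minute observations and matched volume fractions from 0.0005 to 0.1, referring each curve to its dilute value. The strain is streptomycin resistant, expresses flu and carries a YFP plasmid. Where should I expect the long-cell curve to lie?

The obvious objection is that longer cells bring more biomass, but matching volume fractions deals with that.

What bothers me is that I'm treating everything that grows with density as one phenomenon. Any interaction that depends on encounters will vanish at the bottom of a concentration series and build towards the top. If my manipulation strengthens a second such interaction, the dilute baseline can neither expose nor correct it.

I want the hydrodynamic interaction, but flu supplies another, since it encodes the adhesin Antigen 43. Cephalexin elongation can make that adhesin clump cells far more, by an unknown mechanism, even though free cells swim normally. Clusters travelling as units might lift the curve, though I can't be sure of even the sign. I would be publishing a mixture of adhesion and shape as an effect of aspect ratio.

My instinct puts the long cells on top. Yet in a nonaggregating background they fall below the short ones at this height, and draw level in 8 µm chambers. That is known for just one strain, so it's my provisional expectation.

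First I'll hold both preparations at 0.1 for twenty minutes and image them. If Antigen 43 is producing clumps, the entire series moves to Δflu, short cells included. I'll compare untreated mutant and parent for collective motion and chemotaxis, and start the series only once they agree and the elongated mutant proves to swim normally and stay dispersed.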